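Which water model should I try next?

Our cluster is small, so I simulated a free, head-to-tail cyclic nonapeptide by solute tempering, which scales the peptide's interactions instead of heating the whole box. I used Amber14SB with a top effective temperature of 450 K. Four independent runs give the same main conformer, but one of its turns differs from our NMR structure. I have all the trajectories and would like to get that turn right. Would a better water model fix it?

The usual approach is to take matching runs as converged and then replace the water. But all four runs face the same barriers. Leaving a basin in a ring can require neighboring ψ angles to flip together, and with Amber14SB this can remain rare near 450 K, whether actual or effective. Every repeat can get stuck in the same place, so test that first.

1. Find the φ, ψ and ω angles that differ from the NMR structure, and follow them through each continuous replica. Absent or one-way transitions mean the populations have not equilibrated.
2. Keeping the force field and water fixed, raise the top effective temperature until crossings recur. If the conformer loses population at 300 K, trapping is implicated.
3. Change only the sampler, for example to simulated tempering. Separately, put Amber96 ψ parameters into Amber14SB as a diagnostic.

Blame the model only if the conformer stays dominant despite reversible crossings.

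To predict the structure, pool protocols, since wrong basins tend to differ while the native one recurs.

1. Run Amber96 and Amber14SB in generalized Born solvent, each with temperature replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K).
2. Drop the first 10% and retain the 300 K frames.
3. Within and between protocols, compare each RMSD histogram P with the mean Q using JSD = ½KL(P‖M) + ½KL(Q‖M), where M = (P+Q)/2 and KL is relative entropy. Values below 0.05 indicate agreement. Also inspect F = −kT ln(density) over RMSD and radius of gyration.
4. Combine equal frame counts per protocol and align the backbones.
5. Keep the coordinate principal components explaining 80% of the variance, cluster with HDBSCAN, and take the largest cluster's centroid.

Pooled populations are not equilibrium probabilities. Evidence for this trap is thin, and extending it to solute tempering rests on the mechanism, so let your angle traces decide.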